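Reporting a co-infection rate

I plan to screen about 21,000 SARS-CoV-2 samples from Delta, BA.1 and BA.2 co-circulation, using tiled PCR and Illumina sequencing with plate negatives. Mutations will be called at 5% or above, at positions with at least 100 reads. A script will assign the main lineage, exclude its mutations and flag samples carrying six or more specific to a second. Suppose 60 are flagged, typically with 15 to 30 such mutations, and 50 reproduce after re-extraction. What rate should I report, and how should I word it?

Let's put the cutoff beside the signal. We require six mutations, and typical candidates carry 15 to 30, so moving the threshold by one or two should change little. Noise is also unlikely to recreate so many lineage-specific calls after re-extraction.

What runs out first is sensitivity to the minor lineage. At 100 reads, 5% means only five reads, so mixtures near or below that share will be missed. Two infections with the same lineage are invisible too, which limits what we can call the rate.

A pure recombinant could also be flagged and reproduce. These should be uncommon, and we can recognise them from the existing reads: their second-lineage markers occur in blocks near 100%, while mixtures show both lineages at intermediate frequencies along the genome.

Assuming the 50 show that mixed pattern and all 21,000 samples are evaluable, we can write: "Reproducible co-infection with distinct lineages was detected in 50 of approximately 21,000 samples (0.24%; 95% confidence interval about 0.18 to 0.31%), using a 5% allele-frequency threshold and at least six second-lineage mutations." We should list the ten unconfirmed flags separately, give the sampling period, and describe this as a detected rate that probably underestimates all co-infections.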